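A microscopist would naturally take vanished alpha-synuclein staining to mean that the protein has left the nerve terminals. In tissue where it is aggregating, however, one antibody can show apparently empty terminals while another still finds protein in them. Aggregation possibly puts the first antibody's site out of reach.

Vaccine laboratories face a better understood version. Cells can carry plenty of HIV envelope protein and hardly stain, because a sugar chain stands in the way of the chosen antibody. The shared difficulty is that an obstructed target and a missing one give much the same picture.

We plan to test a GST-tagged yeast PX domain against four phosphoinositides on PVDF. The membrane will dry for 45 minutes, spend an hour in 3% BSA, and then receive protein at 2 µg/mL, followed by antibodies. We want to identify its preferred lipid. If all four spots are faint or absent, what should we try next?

Look first at anything that reaches the target ahead of the probe. Here BSA has an hour to settle around head groups much smaller than itself, and it may shield them as the sugar shields the envelope site. This explanation is unproven, but pre-blocking can weaken phosphoinositide signals, and we could wrongly dismiss a working domain.

Changing antibodies, which helps in the two staining cases, would not help protein that never bound. Adding more protein risks false signals. Let blocking and binding happen together instead.

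1. Spot duplicate strips with 1 µL of each lipid, in tenfold dilutions from 10 to 0.01 mg/mL, and dry them.
2. Make fresh 3% BSA in PBS with 0.1% Tween 20, and mix in the domain at 2 µg/mL.
3. Put one dry strip directly into this mixture. Pre-block the other for comparison.
4. Give both 1.5 hours with protein, wash four times for ten minutes, and add antibodies as usual.
5. Image them together. If blocking order was the trouble, the strip that went straight in should be stronger.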